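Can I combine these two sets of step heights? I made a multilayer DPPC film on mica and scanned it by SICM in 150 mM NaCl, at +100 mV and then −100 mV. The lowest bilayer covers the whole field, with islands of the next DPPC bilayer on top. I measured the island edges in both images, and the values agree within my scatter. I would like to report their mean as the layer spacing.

Yes, take the mean. Averaging polarities misleads when the two sides of a step differ in surface charge, as with lipid beside exposed mica, because the pipette then keeps a different distance from each. Your lowest bilayer covers the field, so every edge runs from DPPC to DPPC. The distances are equal and cancel at either voltage, and no correction is needed.

Level each image on the lower terrace, measure the steps, and average the two readings for each island. Report the overall mean with its spread and the number of islands.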